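When does a sample stop changing? Scrape the lining from a mouse intestine and freeze it, and the transporter LAT4 may still be too degraded to detect properly. Scraping probably breaks cells open and mixes them with digestive enzymes, which work whenever they get the chance.

Or leave a tube of citrated blood on a rotating mixer. The platelets keep meeting and sticking together, and the counter misses those in clumps. Within a few hours, a healthy person can appear short of platelets.

In both cases, things that can react are left together, and we find less of the original form than we collected. Now try this one.

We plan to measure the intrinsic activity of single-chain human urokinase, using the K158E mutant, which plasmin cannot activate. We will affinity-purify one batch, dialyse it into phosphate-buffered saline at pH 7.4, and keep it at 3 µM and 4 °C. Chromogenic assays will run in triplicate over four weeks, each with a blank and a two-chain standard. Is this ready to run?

The month in the refrigerator corresponds to the hours on the mixer. As in the scraping, a protease shares the tube with something it can cut, although here that is its own precursor. The product is active enzyme, so a tiny loss of precursor gives a large gain in signal, which we would wrongly call intrinsic.

The mutation doesn't close this route. K158E can still be cleaved after residue 158, apparently by urokinase itself, and limited evidence suggests that activity roughly triples in a month. We can't wash this protease away, so add 10 mM benzamidine straight after dialysis. Before each session, remove it from one aliquot by size exclusion, assay at once, and discard the leftovers. Month-long protection is unproven, so compare every session with the fresh batch.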